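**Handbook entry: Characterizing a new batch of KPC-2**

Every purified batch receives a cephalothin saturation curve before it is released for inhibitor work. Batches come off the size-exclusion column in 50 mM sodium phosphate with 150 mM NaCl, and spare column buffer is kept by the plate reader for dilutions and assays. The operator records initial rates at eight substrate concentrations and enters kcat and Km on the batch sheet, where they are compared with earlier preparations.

Each initial rate reflects how much enzyme the substrate can capture from anything else that binds the active site. Phosphate binds KPC-2 competitively (Ki approximately 7 mM), so column buffer multiplies Km severalfold while leaving a convincing hyperbola.

1. Run assays in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. This removes the main bias, which also inflates inhibitor IC50 values. Avoid stronger HEPES, which raises Km too.
2. Dilute the enzyme more than 100-fold in assay buffer. This brings phosphate under 0.5 mM and the predicted error under 10%.
3. Validate any new buffer with replicate curves at 10, 30, 60 and 100 mM and identical pH. Match ionic strength (I = ½Σcz², counting counterions) with NaCl, since salt alters rates independently.
4. Fit that series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Increasing Km with unchanged kcat signals competition, so work far below Ki.
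5. Record the full buffer composition on the sheet, because batches are comparable only under matching conditions.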